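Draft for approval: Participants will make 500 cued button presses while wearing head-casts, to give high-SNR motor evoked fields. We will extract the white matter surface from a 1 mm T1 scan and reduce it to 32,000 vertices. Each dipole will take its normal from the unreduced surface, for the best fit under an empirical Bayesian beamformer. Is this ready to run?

Comments: The orientation step recovers lost detail without asking whether the measurement can sense it. Detail below that limit earns nothing, however faithfully it is restored. Your restored normals will differ from the reduced mesh's by around 10°, against a limit near 15° in MEG simulations, which is probably why this step doesn't improve fit. Patch averaging does no better.

Meanwhile you would miss the gain from white-to-pial link vectors, which depart from the normals by around 25°. They usually fit better, although the evidence is still slim. Please revise before running:

1. Reconstruct white and pial surfaces with matching vertices.
2. Decimate one, keep the same vertices in the other, and copy the triangulation.
3. Point each dipole from its white vertex to its pial partner, scale to unit length, and recompute the lead fields.
4. Compare against the decimated normals on the same data, counting free energy differences above 3 and below −3 separately.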